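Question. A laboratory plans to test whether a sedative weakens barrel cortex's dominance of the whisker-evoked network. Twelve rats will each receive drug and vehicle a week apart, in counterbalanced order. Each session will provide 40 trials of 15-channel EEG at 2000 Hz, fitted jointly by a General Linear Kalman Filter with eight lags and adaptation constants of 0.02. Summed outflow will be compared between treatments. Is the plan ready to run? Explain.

Model answer. Habituation between sessions is the obvious concern, but counterbalancing keeps it from masquerading as a drug effect.

More consequential is that the outcome comes from a large model which responds strongly to every new sample. Responsiveness is paid for in variance: the estimates move with the noise, and each extra parameter offers another place for an accidental relationship to appear. Since following noise also keeps a model close to its data, the fit can remain excellent.

In this filter, joint fitting is what accelerates adaptation, while covering just 4 ms at 2000 Hz takes eight lags, or 1,800 coefficients. Spurious outflow from other electrodes will tend to erase barrel cortex's lead even under vehicle. With little measured dominance left to weaken, an effective sedative could be declared inactive.

The plan should therefore change, because joint fitting at this rate with constants of 0.02 can overfit and miss the true driver. The laboratory should run the filter through each epoch separately, keeping eight lags and starting with both constants at 0.02–0.05. It should calculate squared partial directed coherence for each trial, and then average over trials and the chosen band. Peaks will come somewhat later, which is acceptable for a question about strength. Before comparing treatments, it should take barrel cortex's peak outflow minus the runner-up's in the vehicle sessions, bootstrap that margin across rats, and require a 95% interval above zero.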